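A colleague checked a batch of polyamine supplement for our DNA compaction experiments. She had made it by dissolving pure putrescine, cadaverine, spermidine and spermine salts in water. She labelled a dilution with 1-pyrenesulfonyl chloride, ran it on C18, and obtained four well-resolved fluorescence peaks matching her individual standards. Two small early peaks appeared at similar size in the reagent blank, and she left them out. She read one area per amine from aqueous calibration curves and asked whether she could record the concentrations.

Her approach is sound. Discarding early peaks would be a concern if the solution contained histamine. With this label, histamine can give three excimer peaks of the same doubly labelled mass, two early and one close behind cadaverine. An analyst then has to find them using histamine by itself, resolve the last from cadaverine, and total their areas.

Her supplement was made from four pure linear amines and water. Each gives one fully labelled product, and there is no histamine to account for. The matching blank also shows that the early peaks come from the reagents or the procedure. She can finish by the normal route.

1. She should confirm that samples and standards were treated alike, with a few hundredfold excess of label for 15 minutes at 60 °C and about pH 9.6, followed by proline. Drifting to pH 10 or higher would cost signal.

2. She should check that the detector used 350 nm excitation and emission near 486 nm, which favours molecules bearing more than one pyrene.

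3. She can keep her four assignments, since the individual standards and blank support them. The two background peaks stay excluded.

4. She can keep the gradient, as the peaks are already well resolved, and integrate one peak for each compound.

5. She should subtract the calibration intercept from each area, divide by the slope, and multiply by the dilution factor, making sure that the area falls within the standards' range. Aqueous calibration suits a sample made in water. Standard addition would be called for if a matrix, such as a tissue extract, changed the slope.

6. She should run an independently prepared spike as the routine check on recovery.

Provided that check meets the laboratory's usual limits, she can record the four concentrations as calculated.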